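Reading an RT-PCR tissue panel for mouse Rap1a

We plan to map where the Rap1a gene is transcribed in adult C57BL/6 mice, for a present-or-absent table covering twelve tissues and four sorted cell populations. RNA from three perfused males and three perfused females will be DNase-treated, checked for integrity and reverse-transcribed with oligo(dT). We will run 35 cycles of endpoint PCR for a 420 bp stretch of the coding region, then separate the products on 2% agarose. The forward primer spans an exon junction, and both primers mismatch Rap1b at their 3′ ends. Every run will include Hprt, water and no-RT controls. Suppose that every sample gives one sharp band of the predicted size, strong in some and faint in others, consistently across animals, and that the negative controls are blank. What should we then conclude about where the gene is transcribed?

A sharp 420 bp band tells you that a template had both primer sites the expected distance apart. Getting from there to a particular gene depends on what else could meet that description.

Genomic DNA and reagent contamination are very unlikely, given the DNase treatment and blank no-RT and water controls. Rap1b is also an unlikely source, since both primers mismatch it at the end where extension begins. The strong and faint bands say little about abundance after 35 cycles, but their consistency across animals argues against sporadic artefacts.

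The harder alternative is a retrocopy, meaning a spliced mRNA that was copied back into the genome elsewhere. Mice carry many of these, and I believe Rap1a has very similar copies, although that needs confirming against the C57BL/6 sequence. A retrocopy already has its exons joined, so it can accept your junction primer and give a coding region product of exactly the same size. If it is silent, your controls deal with it. If it is transcribed and polyadenylated, its RNA survives DNase, is primed by oligo(dT) and gives a band only after reverse transcription. Every control would look just as you describe, and mismatches designed against Rap1b would offer no assurance.

Rap1a is a broadly used signalling protein, so I expect the parent gene really is transcribed in most or all of your samples. However, your table makes a separate claim for each one, and any individual band could come partly or wholly from a copy. Repeating the result in six inbred mice cannot separate those possibilities.

I would therefore conclude only that every sample contains RNA from Rap1a or a closely related copy. Before marking the gene itself present, align the amplicon against the genome to find bases that distinguish it from any retrocopies, then sequence the product from each tissue and population and score those bases.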